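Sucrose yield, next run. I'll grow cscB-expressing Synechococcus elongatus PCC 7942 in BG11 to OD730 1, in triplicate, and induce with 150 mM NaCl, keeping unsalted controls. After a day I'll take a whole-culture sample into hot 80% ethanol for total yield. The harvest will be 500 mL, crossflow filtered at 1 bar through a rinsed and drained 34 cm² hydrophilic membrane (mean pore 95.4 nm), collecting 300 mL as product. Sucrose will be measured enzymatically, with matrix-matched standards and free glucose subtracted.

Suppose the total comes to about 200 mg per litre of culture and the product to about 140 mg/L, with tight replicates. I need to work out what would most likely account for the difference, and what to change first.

Hot ethanol extracts sucrose from both cells and medium, whereas filtration collects only what has been exported. Could the membrane hold some back? Sucrose is about 1 nm across, so it passes freely through 95 nm pores and any cell cake, and 34 cm² of hydrophilic membrane cannot plausibly adsorb the missing 18 mg.

The 60 mg/L gap is most likely sucrose kept inside the cells as an osmolyte. At roughly 1 mL of cell volume per litre, that means around 175 mM internally, which is reasonable for this salt level. I'll work on export first, raising cscB expression and keeping the medium alkaline, since this proton symporter then favours efflux.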